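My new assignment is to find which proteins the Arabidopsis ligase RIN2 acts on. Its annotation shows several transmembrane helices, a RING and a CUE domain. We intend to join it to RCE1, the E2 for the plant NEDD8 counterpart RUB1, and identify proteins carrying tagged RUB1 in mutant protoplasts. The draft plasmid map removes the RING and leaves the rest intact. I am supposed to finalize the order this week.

The CUE domain catches my eye, because it gives this multipass ligase a layout like that of mammalian AMFR. There, a short CUE-containing fusion can tag even a membrane-anchored substrate, whereas simply deleting the RING can leave an expressed but almost inactive fusion. Our draft could fail in the same way.

I will expand the order to include CUE alone and CUE with its adjoining cytosolic region, both without the RING and fused to RCE1. The draft stays as the comparison. I will express each with tagged RUB1 and blot for the fusion and for total conjugates, using unfused RIN2 as the reference. I also need a benchmark substrate whose modification I can test. If only a known binding partner is available, that check will be weaker. Transfer in both assays earns a place in the large purification, however unnatural the construct looks.

I cannot assume that behavior known from one mammalian ligase carries into plants, which is why all three get tested. Since CUE may capture unrelated ubiquitinated proteins, I will add a binding-defective control.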